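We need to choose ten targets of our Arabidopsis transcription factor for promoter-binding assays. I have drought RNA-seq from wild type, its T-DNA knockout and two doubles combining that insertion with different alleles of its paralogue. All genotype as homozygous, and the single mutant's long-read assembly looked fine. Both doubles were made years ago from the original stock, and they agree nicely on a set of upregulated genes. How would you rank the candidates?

The natural first move is to rank genes raised in both doubles by fold change. Yet both could have inherited a duplication beside the shared insertion, putting genes with extra copies on your shortlist. The single's assembly cannot exclude this, because one homozygous stock can pass on different structures with identical genotyping bands.

Start by plotting expression changes along the chromosome. A raised block near the insertion supports a dosage effect, though it identifies no causal gene.

Most importantly, obtain long reads from each double, using the seed batches behind your RNA-seq, and assemble the locus for each. Divide windowed coverage by the genome-wide median across several hundred kilobases of both flanks. Expect roughly 1 normally, 1.5 with a heterozygous duplication and 2 with a homozygous one. Define any boundaries with split reads.

If you find one, discarding the duplicated genes is insufficient, since they can alter expression elsewhere. Remake the double with an independent allele of your factor and rank the responses that persist. How often this happens is unknown, so let your own reads decide.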